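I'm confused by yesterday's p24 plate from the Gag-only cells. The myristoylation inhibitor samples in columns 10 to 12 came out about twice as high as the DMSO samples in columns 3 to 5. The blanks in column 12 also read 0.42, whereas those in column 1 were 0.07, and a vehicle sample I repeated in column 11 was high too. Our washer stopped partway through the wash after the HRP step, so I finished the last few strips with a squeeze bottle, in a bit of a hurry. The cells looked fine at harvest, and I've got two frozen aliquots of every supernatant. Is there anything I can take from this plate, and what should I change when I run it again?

The interrupted wash is almost certainly the problem, and I wouldn't use this plate to compare inhibitor with DMSO. Leftover HRP conjugate would explain both the sixfold higher blanks and the high vehicle sample in column 11. Since all the inhibitor samples were on that side, you can't separate treatment from washing. Subtracting 0.42 won't rescue them, because hurried washing leaves different amounts in each well.

If the standards and DMSO samples were fully machine washed, and the curve and duplicates look good, you can use those values to choose dilutions for the repeat. The plate tells you nothing reliable about whether the drug worked.

Thaw one aliquot of each supernatant on ice, mix well, and keep the second in reserve. Intersperse inhibitor and DMSO samples in duplicate, with blanks and the same vehicle sample on both sides. Two dilutions of each will help keep you on the curve. Include medium with inhibitor alone if you have room.

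Beforehand, prime the washer and run a spare plate to check that every pin fills and aspirates. If it's still unreliable, wash the whole plate by hand, following the kit's instructions, or typically five washes of 300 µL with 30-second soaks, tapping firmly onto clean towels. Keep buffer and a multichannel ready. If the washer stops again, rewash every strip the same way before adding substrate, without letting the wells dry.

Check the controls first when you read it. Blanks should be near 0.07 on both sides and the repeated vehicle should agree within about 15%. If the blanks are still high, try fresh wash buffer and substrate on a spare strip. If the controls pass and the inhibitor samples remain high, the rise may be real even with the drug working. Gag that can't assemble may still leave healthy cells in soluble form, and the ELISA counts that too. To see whether particle release fell, pellet the reserve aliquots through 20% sucrose and measure pellet and supernatant separately.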